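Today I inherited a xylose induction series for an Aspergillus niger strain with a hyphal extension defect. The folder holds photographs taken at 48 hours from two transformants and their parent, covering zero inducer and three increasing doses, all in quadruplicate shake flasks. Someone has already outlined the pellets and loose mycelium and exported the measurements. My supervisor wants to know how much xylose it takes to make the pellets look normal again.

My first instinct is morphology number, but what would halfway recovery look like? Uniformly short hyphae make a tidy edge, while scattered normal ones make it shaggy. Solidity could therefore sink just as aspect ratio improves, leaving the score unmoved.

So I will give each measurement its own dose plot. For each transformant, my ranking will rest on how far flask averages for diameter, aspect ratio and percent pelleted area sit from the equally dosed parent. Patchy regrowth is only a possibility here, so I must view the edges before calling any solidity loss deterioration or recovery.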